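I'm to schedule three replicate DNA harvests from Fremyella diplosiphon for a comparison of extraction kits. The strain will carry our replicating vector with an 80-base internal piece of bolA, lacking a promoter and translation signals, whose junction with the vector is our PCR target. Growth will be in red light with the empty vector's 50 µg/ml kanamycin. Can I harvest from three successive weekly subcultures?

Seeing bolA on a plasmid under weeks of full selection gives me pause. Heavy selection probably drives copy number up, and a harmful product rises with it. Wild-type cells strongly expressing BolA this way lyse above roughly 3.5 µg/ml, which would wreck a schedule like mine.

But that requires the plasmid to make the protein. My insert is a short, untranslated fragment, so no number of copies will add any BolA. As far as selection goes, this is an empty vector.

I'll keep 50 µg/ml and put the three harvests in consecutive weeks, splitting each among the kits so that they all get the same material.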